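Self-administration training is meant to reveal which rats will learn to work for a drug. With nicotine, some initially press the drug lever and a dummy lever alike, possibly because cheap doses reward careless pressing. They discriminate later, when doses cost more presses. Early classification counts these learners as failures.

Phage selection is meant to pull binding proteins from a large library through repeated capture and regrowth. Rare sugar binders can be enriched so gradually that the customary few rounds leave them unseen, and the library is judged empty. Both methods undercount whatever succeeds after the standard moment of judgement.

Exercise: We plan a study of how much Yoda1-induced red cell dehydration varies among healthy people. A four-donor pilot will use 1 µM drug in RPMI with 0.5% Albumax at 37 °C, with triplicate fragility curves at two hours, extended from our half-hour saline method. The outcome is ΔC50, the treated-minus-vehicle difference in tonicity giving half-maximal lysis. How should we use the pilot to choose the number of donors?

Solution: Any calculation will inherit the pilot's single cutoff, which was adapted from another setting, and an effect measured before it develops is estimated as zero. The two-hour curves are like the early lever scores or the prematurely sampled library. They would mostly measure assay noise, suggesting either an enormous study or nothing worth studying. Unlike the rats, though, the cells need no change of task, only longer incubation.

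Repair the pilot first. In RPMI/Albumax, 1 µM Yoda1 leaves fragility indistinguishable from vehicle for around 3 hours, and dehydration first shows at about 6. In saline with 2 mM calcium it shows within 30 minutes, probably because more calcium is available. Collect treated and vehicle pairs at 0.5, 3, 6 and 24 hours, with that saline treatment as a positive control. Then choose a late time with a clear shift, and calculate donor numbers from the between-donor standard deviation of ΔC50 at that time.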